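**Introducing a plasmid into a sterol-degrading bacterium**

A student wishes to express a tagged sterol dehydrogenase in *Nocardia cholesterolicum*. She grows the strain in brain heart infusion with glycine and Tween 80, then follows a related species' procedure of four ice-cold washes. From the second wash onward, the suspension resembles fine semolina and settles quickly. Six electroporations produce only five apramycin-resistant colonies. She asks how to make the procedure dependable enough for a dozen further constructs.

The semolina texture is the telling detail, because it shows that the cells aggregated during chilling and washing. Aggregation probably limits DNA access, which stronger pulses would not restore. In this species, room-temperature washing can give fewer clumps and many more transformants, whatever suits its relatives. She should wash unchilled cells three times in water and once in 10% glycerol, all at room temperature, reserving ice for the final suspension. Because the size of the benefit is uncertain, she should compare both temperatures on halves of one culture.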